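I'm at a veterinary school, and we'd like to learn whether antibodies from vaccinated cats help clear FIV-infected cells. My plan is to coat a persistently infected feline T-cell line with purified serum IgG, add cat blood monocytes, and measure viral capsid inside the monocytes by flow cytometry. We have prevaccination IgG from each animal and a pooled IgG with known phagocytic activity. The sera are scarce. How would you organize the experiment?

Spend some pooled IgG on choosing the target before you use the sera. In human HIV assays with primary monocytes, a well-infected T-cell line can give no antibody-dependent uptake while infected primary T cells give a clear signal. Not every lab sees that, and whether cat cells behave similarly needs testing. If they do, your planned design could make a useful vaccine response look absent.

1. Prepare the line and infected primary feline CD4+ T cells in parallel.
2. Incubate each with active pooled IgG, nonimmune IgG or no antibody for 30 minutes at 37°C.
3. Add labeled monocytes from one cat, starting at three per target for three hours.
4. Stain a surface T-cell marker to detect attached targets, then fix, permeabilize and stain capsid.
5. Gate on the no-antibody wells, and subtract the nonimmune percentage from the active percentage.

If neither target responds, examine antibody binding and monocyte Fc receptors. If a pilot is impossible, try primary cells first. Otherwise, choose a target that beats background and compare each cat's paired samples on it.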